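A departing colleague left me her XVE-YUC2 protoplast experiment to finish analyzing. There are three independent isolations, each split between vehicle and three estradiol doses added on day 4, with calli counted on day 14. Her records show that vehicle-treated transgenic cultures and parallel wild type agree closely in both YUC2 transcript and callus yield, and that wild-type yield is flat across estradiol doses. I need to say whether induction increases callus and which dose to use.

Can vehicle serve as my baseline? It would mislead me if the construct expressed enough YUC2 without estradiol to change callus formation. Part of the gene's effect would then be sitting in the control, and I would have to judge each treatment against wild type. Here the uninduced cultures match wild type in both transcript and phenotype, so induced versus vehicle is a valid test. Estradiol itself is also accounted for by the flat wild-type response.

I'll divide calli by protoplasts plated for each well, averaging any subsamples first. Then I'll fit efficiency against dose as a categorical factor, with isolation as a block, and use Dunnett's test to compare the three doses with vehicle. My sample size is three isolations, however many fields she counted.

I'll plot each isolation separately and report the differences with confidence intervals. More auxin need not mean more callus, so I won't force a straight line. If a dose gives a consistent gain, I'll recommend it for this line with day-4 induction. The existing data are enough to proceed.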